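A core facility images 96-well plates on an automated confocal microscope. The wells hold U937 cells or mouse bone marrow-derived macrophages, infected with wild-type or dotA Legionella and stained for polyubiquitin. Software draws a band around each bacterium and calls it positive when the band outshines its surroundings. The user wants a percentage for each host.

**1. What should be checked before exporting percentages?**

Check that wild-type and dotA wells separate clearly within each host. If they do, accept intact-cell scoring. This usually works in these cells, giving about 55–80% positive wild-type vacuoles.

**2. How could the software miss real recruitment?**

The antibody stains cytosol too, and software needs contrast just as eyes do. Adding wells only repeats any bias. At matched, unsaturated settings, calculate (rim mean − adjacent cytosol mean) / cytosol standard deviation as an informal guide. Ask whether one host's rim excess would show against the other's background. Experience with U937 masking varies between laboratories, so examine your own plates.

**3. What if cytosolic glare swamps the wild-type wells?**

Mark recruitment as not reliably assessable in intact cells. Gently disrupt both hosts in cold, isotonic, detergent-free buffer containing protease and deubiquitinase inhibitors. Spin the postnuclear supernatants onto coated glass, fix, stain, and image vacuoles identified by a membrane marker. Verify that handling neither changes the dimmer host's rate nor turns dotA positive.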